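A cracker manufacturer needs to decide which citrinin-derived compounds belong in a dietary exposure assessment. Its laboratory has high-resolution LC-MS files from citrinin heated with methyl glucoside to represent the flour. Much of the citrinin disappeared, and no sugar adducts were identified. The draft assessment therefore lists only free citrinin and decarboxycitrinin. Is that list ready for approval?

The list depends on what baking can form and what the instrument can see. Methyl glucoside can consume citrinin while yielding almost no identifiable conjugates, so these files cannot exclude binding. Real starch is needed, and anything attached to it stays invisible until the chains are cut.

Therefore, dry 200 µg citrinin onto 100 mg starch and heat at 140 °C for 60 minutes, alongside each ingredient alone. Digest with 2 mL water and 100 µL heat-stable α-amylase at 95 °C for 30 minutes. Mix cooled supernatant with four volumes of acetonitrile, centrifuge, and dilute to 40% acetonitrile.

Condensation removes water, and the main products also lose CO₂. For n glucose units, this gives:

[M+H]⁺ = 251.0914 + 162.0528n − 43.9898.

Search at 369.154, 531.207 and, tentatively, 693.260, within 5 ppm. If peaks stand out from both controls, look for 369 in digested crackers before approving the list. Calibration against citrinin probably underestimates these conjugates. Evidence for them is limited and their toxicity is untested, so the assessment cannot count lost citrinin as harmless.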